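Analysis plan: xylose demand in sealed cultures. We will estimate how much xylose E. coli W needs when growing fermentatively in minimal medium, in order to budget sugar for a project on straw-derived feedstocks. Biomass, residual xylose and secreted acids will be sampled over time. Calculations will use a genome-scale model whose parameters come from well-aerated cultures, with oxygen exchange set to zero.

The model's ATP maintenance was fitted to respiring cells. In glucose-grown NCM3722 derivatives, it is about 70 mmol/gDW/h in fast aerobic growth, yet about 20, and almost flat, anaerobically. Because laboratories disagree and our strain and sugar differ, we will check first. Fixing growth and succinate secretion from one fast anaerobic culture, we will compare minimum predicted xylose uptake with measured uptake. If they agree within error, the parameters stay for that condition. Otherwise, we will refit maintenance slope and intercept separately to anaerobic uptake at several growth rates.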